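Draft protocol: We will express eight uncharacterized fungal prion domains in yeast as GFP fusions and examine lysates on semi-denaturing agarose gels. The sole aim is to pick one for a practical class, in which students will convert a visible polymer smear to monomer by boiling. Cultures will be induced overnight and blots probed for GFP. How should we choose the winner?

Comments: Judging unfamiliar candidates by one fixed pattern can discard a whole class of real positives. In an amyloid survey, insisting on a smear that collapses misses polymers that withstand boiling or enter the gel only afterwards.

That error requires a wanted candidate that lacks the pattern. Here, the pattern is the very thing the students must see. A heat-resistant amyloid would be useless for the exercise, and nothing is being claimed about the rejects. Use conventional scoring.

1. Clear lysates at 1,600 g for 10 minutes and add sample buffer to 1% SDS and 50 mM DTT.
2. Hold half at room temperature and boil half, each for 7 minutes.
3. Run both on 1.8% agarose with 0.1% SDS.
4. Choose the clearest unheated smear that collapses fully to monomer.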